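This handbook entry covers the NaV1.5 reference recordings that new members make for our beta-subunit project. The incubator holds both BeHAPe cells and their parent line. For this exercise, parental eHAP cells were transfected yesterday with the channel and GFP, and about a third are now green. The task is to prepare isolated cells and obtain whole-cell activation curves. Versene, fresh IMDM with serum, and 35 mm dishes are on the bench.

1. Confirm the line on the flask label. BeHAPe cells bleb with fresh medium and shear, which is why they need conditioned medium and a 10 µm mesh. This exercise uses parental eHAP cells, which lack that problem, so routine handling applies.
2. Detach the cells and resuspend them in fresh medium, since there is no reason to wait for a conditioned batch.
3. Triturate until they separate, then plate sparsely, because good voltage clamp needs isolated cells.
4. Once they have attached, patch healthy green cells as usual, since GFP marks successful transfection.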